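On a quick reading, I'd have said that a program which folds two related RNAs together loses nothing against single-sequence folding when given identical copies. In fact, it can predict extra, false base pairs. Trained on diverged relatives, it has probably learned that conservation means pairing, and identical copies are conserved everywhere. More generally, a rule keeps assuming the circumstances it was learned in.

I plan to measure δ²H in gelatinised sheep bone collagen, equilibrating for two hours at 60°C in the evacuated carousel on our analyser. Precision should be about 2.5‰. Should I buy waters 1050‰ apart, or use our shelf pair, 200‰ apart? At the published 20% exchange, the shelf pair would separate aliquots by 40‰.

My 20% also had a training set: mostly offline equilibrations, possibly inflated by moisture picked up before analysis. The online carousel is the unfamiliar input. I would probably be counting on exchange that won't appear, and choosing waters too close to measure it well. Unlike the RNA user, though, I should keep my input and replace the rule.

With my method, bone collagen can show just 6% exchangeable hydrogen, roughly 5–10%, so even halving 20% is optimistic. The shelf pair would give 12‰, against about 3.5‰ uncertainty in a difference. The wide pair should give 60–65‰, so I'll buy it. Since laboratories don't all agree, I'll check the fraction for every sample, dividing the aliquot difference by the water difference and by a stated fractionation factor.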